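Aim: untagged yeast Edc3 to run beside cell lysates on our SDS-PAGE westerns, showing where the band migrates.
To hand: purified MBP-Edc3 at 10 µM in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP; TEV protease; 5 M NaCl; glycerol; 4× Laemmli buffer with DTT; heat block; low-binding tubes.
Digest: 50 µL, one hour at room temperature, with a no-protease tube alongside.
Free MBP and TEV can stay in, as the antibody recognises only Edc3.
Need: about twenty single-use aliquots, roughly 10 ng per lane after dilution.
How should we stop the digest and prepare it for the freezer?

Once MBP comes off, the digest may no longer be a uniform solution. Edc3 self-associates and has a disordered region, so at 10 µM in modest salt it could form droplets or settle on the tube wall. If you sampled it in that state, or spun it and kept the supernatant, your aliquots might hold much less than you calculated. That would argue for extra salt if you needed native protein, but yours is going onto a denaturing gel. Adding SDS to the whole digest in its original tube should dissolve any condensed material and stop TEV at once. Extra NaCl would only risk distorting the lanes, and Laemmli buffer already contains glycerol.

The molecules may not all be cleaved after an hour, either. That matters little for a position marker, because the remaining fusion runs about 40 kDa above free Edc3, and the no-protease tube identifies it. Cleaved protein may retain a residue or a short linker, and yeast Edc3 may carry modifications, so the match to the lysate band could be slightly imperfect, but no storage method would change that.

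For amounts, Edc3 is about 61 kDa, so 10 µM is roughly 0.6 mg/mL and your digest contains about 30 µg. Twenty lanes need only 200 ng. Adsorption could matter at the final dilution in plain buffer, but SDS and low-binding tubes make it a minor concern, and single-use aliquots avoid repeated thawing.

At the end of the hour, add 17 µL of 4× Laemmli buffer with DTT directly to each 50 µL reaction, mix, and heat at 95 °C for five minutes. Dilute 2 µL of the digest into 900 µL of 1× Laemmli buffer, giving about 1 ng/µL. Freeze twenty 12 µL aliquots at −20 °C, along with the remaining stock and the no-protease sample. When you need one, warm it until the SDS redissolves and load 10 µL.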